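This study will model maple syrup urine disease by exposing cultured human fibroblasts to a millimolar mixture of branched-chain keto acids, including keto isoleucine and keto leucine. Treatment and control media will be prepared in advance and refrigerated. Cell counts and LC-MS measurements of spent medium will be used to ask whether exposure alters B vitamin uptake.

Keto isoleucine can lower riboflavin in refrigerated CHO medium without cells, and may do so here. A shared starting value would misreport any such loss as fibroblast uptake. We will therefore quantify riboflavin in each finished medium by standard addition, after mixing and at dosing. Uptake will equal that medium's concentration at dosing minus its final concentration, less the loss in parallel cell-free wells, multiplied by medium volume and divided by viable cell-days. We will adjust riboflavin only if the media differ, and reassay before comparing cultures.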